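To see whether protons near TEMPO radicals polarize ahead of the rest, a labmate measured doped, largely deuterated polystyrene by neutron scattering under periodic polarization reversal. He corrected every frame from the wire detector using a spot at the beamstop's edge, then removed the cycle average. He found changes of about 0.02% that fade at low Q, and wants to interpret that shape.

That shape could be instrumental. Wire detectors can oscillate with the framing, making spots imitate transmission changes and spreading a false signal along wires into low Q. Removing the average leaves this intact.

He should abandon the spot correction and measure undoped polymer with identical microwave cycling, trigger, frames, geometry and beamstop, counting comparably. After scaling both runs alike and removing each one's cycle mean, he should subtract blank from sample at every Q and frame. The effect is established for only one detector, so this blank also tests his own.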